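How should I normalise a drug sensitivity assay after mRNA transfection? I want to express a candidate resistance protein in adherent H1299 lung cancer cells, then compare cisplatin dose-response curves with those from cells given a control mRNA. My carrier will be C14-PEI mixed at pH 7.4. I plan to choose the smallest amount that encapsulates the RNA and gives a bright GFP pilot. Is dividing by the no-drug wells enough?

Divide each curve by its own transfected, no-drug wells, but first make sure those wells are healthy. Normalisation cannot undo an injury from delivery, and your selection rule favours an injurious preparation.

At a polymer:RNA mass ratio of 4, C14-PEI forms micron-sized aggregates even though it encapsulates nearly everything and has a zeta potential near +40 mV. These give a much brighter reporter and lower viability than ratio 8. You could end up measuring cisplatin sensitivity in already damaged cells.

Add diameter, in buffer and medium, and viability to your pilot, comparing both ratios at equal RNA. For ratio 8, combine 500 ng mRNA with 4 µg polymer in 100 µL of 10 mM HEPES, pH 7.4, and leave it for 1 hour at room temperature. Expect particles around 300 nm and viability above 80%. Brightness drops roughly eightfold or more, but nearly every cell still expresses. Mixing ratio 4 at pH 5.4 also restores size and viability, with still weaker expression.

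Use ratio 8 for both mRNAs, confirm that your protein is expressed adequately, and then run the curves.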